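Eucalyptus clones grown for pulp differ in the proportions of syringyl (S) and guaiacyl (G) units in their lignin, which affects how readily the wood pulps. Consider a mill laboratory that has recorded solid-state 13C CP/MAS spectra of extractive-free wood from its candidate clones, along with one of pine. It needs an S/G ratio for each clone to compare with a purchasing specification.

Use constrained peak fitting, placing S at 153 ppm and G at 148.5 and 146.5 ppm. Establish positions, widths and shapes on one representative spectrum, then vary only amplitudes between clones. The areas give S/G = A(153)/[A(148.5) + A(146.5)].

Subtracting scaled pine ranks clones reasonably but roughly halves ratios and compresses their range, probably because pine's own 153 ppm shoulder removes real S signal. Fitting agrees much better with HSQC NMR and pyrolysis mass spectrometry. However, the evidence comes from poplar and laboratories report mixed results, so check several clones by HSQC.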